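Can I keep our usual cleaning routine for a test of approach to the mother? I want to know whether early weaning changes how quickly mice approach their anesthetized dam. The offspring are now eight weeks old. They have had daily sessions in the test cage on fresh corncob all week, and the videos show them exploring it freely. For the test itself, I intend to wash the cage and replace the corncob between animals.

Yes, keep your routine. Entirely clean bedding is a concern with pups around 13 days old, which may freeze in unfamiliar surroundings even when their mother is there. Those pups need some soiled home bedding mixed into the floor.

Your mice are young adults that already know this cage and move freely on fresh corncob, so that reason does not apply. Wash and dry the cage, use the same clean bedding as during habituation, keep the dam warm and consistently positioned, and measure approach latency in the usual way.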